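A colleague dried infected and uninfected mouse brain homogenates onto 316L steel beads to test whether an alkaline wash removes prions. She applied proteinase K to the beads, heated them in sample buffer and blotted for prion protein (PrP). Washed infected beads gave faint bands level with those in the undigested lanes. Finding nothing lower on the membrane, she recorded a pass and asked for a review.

The pass should be withdrawn. Resistant PrP digested on steel can fade without dropping the customary 6–8 kDa, so demanding smaller bands can miss contamination. She should examine the matched uninfected beads. If their PrP is clear before digestion and gone afterward, and free homogenates digest normally, the signal persisting on infected beads counts as residual contamination. If uninfected beads retain signal, she should titrate the enzyme until they clear and repeat. Evidence for this pattern is narrow, so she should also check it on her own water-treated infected beads.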